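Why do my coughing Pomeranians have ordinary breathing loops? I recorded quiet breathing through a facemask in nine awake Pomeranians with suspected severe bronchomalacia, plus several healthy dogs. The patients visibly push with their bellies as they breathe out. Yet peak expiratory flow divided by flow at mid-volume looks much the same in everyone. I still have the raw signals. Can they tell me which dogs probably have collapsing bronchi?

Replot the raw flow against time, and measure how long each dog spends exhaling slowly. With severe collapse, a dog can expel most of its breath at once, then trickle out the rest for roughly three quarters of expiration. That trickle carries so little air that it barely occupies the loop's volume axis. Both flows in your ratio come from the initial rush.

Take five to ten steady breaths, check the zero baseline, and end each expiration at the next sustained inspiration. Time the interval from the post-peak fall below 25% of peak flow to that endpoint, and divide by expiratory time, Te. Then plot the volume still to be exhaled against time, and calculate 100 × area under that curve / (tidal volume × Te).

A median fraction above 0.14 or a median area of 31% or less is suspicious, provided the pattern repeats and is not a leak or resting pause. These cutoffs rest on little evidence, so check them against blinded bronchoscopy. Normal values do not exclude collapse.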